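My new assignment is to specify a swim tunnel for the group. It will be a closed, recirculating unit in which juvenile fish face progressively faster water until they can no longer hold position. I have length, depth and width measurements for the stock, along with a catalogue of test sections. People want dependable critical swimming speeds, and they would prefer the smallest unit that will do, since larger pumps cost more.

My first instinct is to buy the smallest section that clears the tail and keeps the fish under 10% of the flow area. But close to that limit I could underestimate performance by nearly a quarter, probably because the fish meets locally accelerated water and cannot swim with its normal stroke. Correcting for solid blocking afterwards would win back only around a fifth of what I lost. The space has to be built in.

I will take the largest fish and calculate A = π × depth × width / 4. The square section then needs a side of √(A/0.02), rounded up, and at least four body lengths between screens. If we cannot afford that, the side must still exceed √(A/0.05).

That fallback is a judgement, because the evidence covers juveniles of one species and leaves the range between about 2% and 9% untested. I would validate a compact unit against a borrowed one near 2%, calibrating both and matching fish size, increments and endpoint. Overhead video should help reveal confinement if tail beats keep quickening but stop widening.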